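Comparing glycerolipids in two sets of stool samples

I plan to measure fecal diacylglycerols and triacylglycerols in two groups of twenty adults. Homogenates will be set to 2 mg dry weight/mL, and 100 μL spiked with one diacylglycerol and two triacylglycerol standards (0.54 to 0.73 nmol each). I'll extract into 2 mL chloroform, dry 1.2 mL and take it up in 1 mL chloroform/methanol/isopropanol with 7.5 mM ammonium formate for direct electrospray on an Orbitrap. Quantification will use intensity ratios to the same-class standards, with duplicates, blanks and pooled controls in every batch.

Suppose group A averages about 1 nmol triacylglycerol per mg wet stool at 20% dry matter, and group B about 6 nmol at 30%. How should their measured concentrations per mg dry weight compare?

I'll first put both groups on a dry basis. Group A has 1 nmol in 0.20 mg of solids, or 5 nmol/mg, and group B has 6 nmol in 0.30 mg, or 20 nmol/mg. Each 100 μL aliquot holds 0.2 mg of solids, so it contains about 1 or 4 nmol of triacylglycerol.

I wonder whether a crude extract could suppress or saturate the signal enough to compress that difference. Taking 60% of the chloroform into a final 1 mL gives about 0.6 μM triacylglycerol for A and 2.4 μM for B, with each triacylglycerol standard near 0.33 μM. Those are modest concentrations for direct infusion, and the totals are only about two and seven times one standard, spread across several species.

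Other stool components could still lower the signal, but every extract comes from the same small dry mass, and the standards are sprayed alongside the analytes. Shared suppression cancels in the ratio, as does the partial chloroform transfer. To turn fourfold into even threefold, B's triacylglycerols would have to lose a quarter of their response relative to their own standards, beyond any such loss in A. I think that unlikely at this dilution. Extracting a pool at half and double the stool input, with the spike fixed, would readily confirm proportionality.

I expect about 5 nmol/mg dry weight in group A and 20 in group B, so B should read about four times higher. The sixfold difference by wet weight shrinks because B's stool contains 1.5 times as much dry matter.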